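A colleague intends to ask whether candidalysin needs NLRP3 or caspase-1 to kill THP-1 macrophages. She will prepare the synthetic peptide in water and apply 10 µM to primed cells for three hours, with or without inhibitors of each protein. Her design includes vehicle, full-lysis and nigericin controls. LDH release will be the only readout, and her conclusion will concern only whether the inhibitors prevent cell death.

This review finds no reason to alter the design. Water leaves candidalysin partly in microparticles and makes it around ten times less cytotoxic than DMSO does. That matters for potency and for IL-1β, whose release needs NLRP3 with water-prepared peptide but not with 1 µM from DMSO. Because laboratories disagree here, cytokine work calls for checking each lot for particles and NLRP3 dependence. She asks only about death, however, and blocking NLRP3 or caspase-1 leaves THP-1 LDH release unchanged with either solvent. She should run the experiment as written.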